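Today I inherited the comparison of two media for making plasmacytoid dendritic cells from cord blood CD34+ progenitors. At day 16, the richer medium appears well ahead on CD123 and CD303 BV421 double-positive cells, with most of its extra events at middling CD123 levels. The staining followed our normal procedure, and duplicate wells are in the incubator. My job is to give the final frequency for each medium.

The whole lead rests on CD123-intermediate cells, whose CD303 signal can be mostly antibody sticking nonspecifically, probably to CD64. Our normal Fc block might miss that, and a fluorescence-minus-one control cannot reveal sticking by an absent antibody.

I need to see what survives human IgG plus TruStain FcX. For each medium I will run that pair beside each component alone, our normal block, and untreated cells. My starting recipe is 2.5 µL of each blocker in 50 µL altogether, with an IgG titration, for 15 minutes at room temperature. Antibodies follow without a wash.

Looking at live, lineage-negative, CD11c-negative cells, I will compare CD303 intensity and positivity at each CD123 level, then pick the treatment that strips intermediate staining while sparing the high cells. If it vanishes, only CD123-high cells that keep CD303 enter my frequencies, and the ranking could reverse.

Support for this is narrow, and our media may behave differently. Should the intermediate signal hold, I will measure CLEC4C transcripts in sorted fractions before believing it.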